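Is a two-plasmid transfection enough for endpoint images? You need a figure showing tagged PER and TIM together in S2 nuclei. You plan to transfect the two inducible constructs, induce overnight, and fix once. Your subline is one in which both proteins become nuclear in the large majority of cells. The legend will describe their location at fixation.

Yes, the two constructs are enough. A third plasmid is worth considering when PER and TIM take hours to enter and remain partly cytoplasmic in many cells. Both need importin α1 for import, and in a subline with that behavior, supplying the full-length protein makes entry earlier and more complete. Such cultures call for a comparison of importin against empty vector, especially before anyone ranks variants or treats the lag as circadian timing.

Your subline already puts both proteins in the nucleus in most cells, which is all the figure requires. You are also drawing no conclusion from how long they take to arrive, so an earlier arrival would not alter the legend.

Transfect and induce as planned, then fix the cells and counterstain their DNA. Include untransfected cells to judge background and singly labeled samples to check for bleed-through. Focus through the middle of the nucleus, keep exposures below saturation, and choose fields that represent the coverslip. Make the figure from cells given PER and TIM only.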